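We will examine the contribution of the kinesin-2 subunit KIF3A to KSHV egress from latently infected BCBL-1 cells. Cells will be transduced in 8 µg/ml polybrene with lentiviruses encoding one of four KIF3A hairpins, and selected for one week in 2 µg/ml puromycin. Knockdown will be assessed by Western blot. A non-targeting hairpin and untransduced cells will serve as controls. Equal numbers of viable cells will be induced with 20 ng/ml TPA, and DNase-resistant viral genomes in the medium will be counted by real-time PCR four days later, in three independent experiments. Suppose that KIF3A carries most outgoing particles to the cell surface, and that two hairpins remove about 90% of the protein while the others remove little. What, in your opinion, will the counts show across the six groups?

The two effective hairpins should give clearly lower counts. The two weak hairpins should resemble the non-targeting control, which should be close to the untransduced cells. The counts will thus form four high groups and two low ones, matching the Western blot.

Removing 90% of a motor subunit that carries most outgoing particles should substantially slow their delivery to the surface. Release will not stop, because residual KIF3A, other routes and some cell lysis will still supply protected genomes, so the fall need not be tenfold.

Might the lentivirus or the hairpins suppress viral DNA replication and mimic this result? Any effect of the vector, polybrene or puromycin is shared by the non-targeting and weak-hairpin groups, and would show up against the untransduced cells. A sequence-specific effect would have to occur independently in exactly the two hairpins that deplete KIF3A, which is unlikely. Inducing equal numbers of viable cells also removes differences in growth during selection.

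The design is sound, and each knockdown should be expressed relative to the non-targeting control.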